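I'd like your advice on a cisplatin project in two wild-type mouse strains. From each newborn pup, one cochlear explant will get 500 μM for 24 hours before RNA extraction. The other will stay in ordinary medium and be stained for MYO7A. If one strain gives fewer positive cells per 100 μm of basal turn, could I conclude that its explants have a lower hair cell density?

Counting by a marker is risky when an insult can suppress it, since cells then go unseen. Impaired T cells in tumors can escape receptor-binding probes, probably through sparse or weak receptors. Likewise, a day in 500 μM cisplatin leaves intact hair cells almost without MYO7A, so those must be counted by phalloidin and nuclei.

But that requires exposure, and the explants you'll count never meet the drug. In untreated explants, MYO7A counts agree with structural counts. So yes, a consistent difference across pups would indicate lower density. Count MYO7A-positive cells in matched regions, as you intended.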